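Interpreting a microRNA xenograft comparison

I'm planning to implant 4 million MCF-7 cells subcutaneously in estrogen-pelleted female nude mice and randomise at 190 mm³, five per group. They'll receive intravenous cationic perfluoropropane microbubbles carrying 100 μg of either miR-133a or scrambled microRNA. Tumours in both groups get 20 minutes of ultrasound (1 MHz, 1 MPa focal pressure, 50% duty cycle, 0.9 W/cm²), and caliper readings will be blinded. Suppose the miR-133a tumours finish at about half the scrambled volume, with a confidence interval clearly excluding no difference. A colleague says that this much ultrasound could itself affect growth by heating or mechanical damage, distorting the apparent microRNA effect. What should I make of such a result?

Let's start with what the ultrasound could do. At 1 MPa and 1 MHz, microbubbles can collapse and damage vessels, and twenty minutes at a 50% duty cycle could warm the focus appreciably. Your colleague's mechanism is reasonable.

Now we draw the two arms. Both get the same bubbles, RNA dose and exposure, so any growth delay from sonication appears on both sides. To produce a twofold difference by itself, the damage would have to be much greater in the miR-133a arm. Swapping one short RNA sequence for another shouldn't change cavitation, and we have randomised at a common tumour size. If ultrasound had overwhelmed both sets of tumours, we would expect it to hide a difference.

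Could sonication make cells more responsive to miR-133a, beyond getting it inside them? It might, but that would still be a sequence-dependent effect, and would only limit extrapolation to other delivery methods.

So we should take the result as evidence that miR-133a, delivered this way, roughly halves final tumour volume relative to scrambled RNA, with the precision your interval gives. We would need unsonicated groups to measure ultrasound's own contribution, but this comparison stands without them.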